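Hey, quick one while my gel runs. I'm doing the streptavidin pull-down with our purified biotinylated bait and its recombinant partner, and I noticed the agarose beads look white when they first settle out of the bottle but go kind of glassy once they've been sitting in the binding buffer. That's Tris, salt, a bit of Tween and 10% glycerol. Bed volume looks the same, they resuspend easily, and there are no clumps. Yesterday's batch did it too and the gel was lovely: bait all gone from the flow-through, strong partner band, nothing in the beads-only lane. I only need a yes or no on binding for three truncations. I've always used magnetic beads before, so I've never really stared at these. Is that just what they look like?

Yes, that's just what they look like. Agarose beads are mostly liquid, and they look white because they scatter a little light. As your buffer soaks in, the glycerol brings the refractive index of the liquid closer to that of the agarose, so they scatter less and turn glassy. Magnetic beads are opaque with iron oxide, which is why you've never seen it. Yesterday's gel shows that they're working, so carry on with the three truncations exactly as you are, ideally alongside the full-length protein and with a beads-only lane for each version of the partner.

The one nuisance is that a translucent pellet is easy to suck up. Spin gently, around 500 to 1,000 g for a minute, hold the tube against a dark background, and leave a little buffer above the bed at each wash. A gel-loading tip is handy for taking off the last of it before you elute.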